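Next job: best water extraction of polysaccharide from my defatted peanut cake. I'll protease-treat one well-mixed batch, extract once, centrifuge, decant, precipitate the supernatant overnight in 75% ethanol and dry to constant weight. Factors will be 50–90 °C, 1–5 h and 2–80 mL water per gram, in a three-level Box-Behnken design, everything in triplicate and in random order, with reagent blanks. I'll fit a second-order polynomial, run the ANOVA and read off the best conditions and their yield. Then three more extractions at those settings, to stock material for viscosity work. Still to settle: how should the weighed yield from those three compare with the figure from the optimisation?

The prediction depends on whether a parabola can describe the response, and for water it can't. My levels will be 2, 41 and 80 mL/g. At 2 mL/g the cake will hold most of the liquid, leaving little to decant. By 41 I'll recover nearly all of it, and 80 will add little. That is a steep rise followed by a plateau, which a quadratic will turn into a hump.

Taking rough relative yields of 0, 1 and 1, the fitted curve peaks near 60 mL/g at about 1.12, where the real yield is still about 1. Triplicates and random order won't remove that bias, and the ANOVA can look excellent because a parabola fits any three levels. Some recovery at 2 mL/g would shrink the overshoot somewhat.

I should first run a water series, perhaps 10, 20, 30, 40 and 60 mL/g, and centre a narrower design on the bend. As planned, the three extractions should agree with each other but fall short of the predicted yield, by roughly 10%.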